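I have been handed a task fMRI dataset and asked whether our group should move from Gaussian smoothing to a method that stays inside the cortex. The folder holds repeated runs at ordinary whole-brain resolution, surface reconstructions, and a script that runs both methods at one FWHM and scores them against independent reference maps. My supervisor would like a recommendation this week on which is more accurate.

Running the script as it stands could make me credit anatomy for what is only lighter smoothing. With voxels this coarse, cutting connections leaves far fewer to average, however carefully I verify FWHM. I need equal noise reduction first. I'll filter many unit-variance white noise images using each subject's geometry, take median 1/variance over gray matter, and tighten the Gaussian until the methods agree. Only a win over that Gaussian counts for anatomy. I'll also score the runs unsmoothed, since if those come first, my better smoother has merely done less harm.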